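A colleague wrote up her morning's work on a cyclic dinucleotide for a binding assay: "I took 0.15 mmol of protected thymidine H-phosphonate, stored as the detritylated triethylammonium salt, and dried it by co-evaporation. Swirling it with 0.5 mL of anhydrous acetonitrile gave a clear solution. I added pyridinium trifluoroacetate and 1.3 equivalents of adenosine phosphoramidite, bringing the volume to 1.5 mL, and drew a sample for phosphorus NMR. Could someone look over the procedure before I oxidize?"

The procedure is reasonable, and she should carry on as planned.

The thing to look for with an isolated triethylammonium H-phosphonate is whether it enters solution. Some of these salts barely dissolve in acetonitrile, and they then couple poorly even with extra activator or a different one. That is why it is normally worth treating them with dichloroacetic acid and then pyridine, although they have no trityl group left to lose.

Her salt, however, gave a clear solution at 0.15 mmol in 0.5 mL. That is 0.3 M, three times the concentration used for coupling. The nucleoside is already available to react, so there is no solubility problem for the treatment to correct. Pyridinium trifluoroacetate is an ordinary and suitable choice of activator.

She should read the spectrum in the usual way, looking for the new phosphite triester near 140 ppm and the retained H-phosphonate at about 0–6 ppm. Once it confirms coupling, she can oxidize with 3 equivalents of tert-butyl hydroperoxide for 30 minutes, then quench, detritylate and cyclize.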